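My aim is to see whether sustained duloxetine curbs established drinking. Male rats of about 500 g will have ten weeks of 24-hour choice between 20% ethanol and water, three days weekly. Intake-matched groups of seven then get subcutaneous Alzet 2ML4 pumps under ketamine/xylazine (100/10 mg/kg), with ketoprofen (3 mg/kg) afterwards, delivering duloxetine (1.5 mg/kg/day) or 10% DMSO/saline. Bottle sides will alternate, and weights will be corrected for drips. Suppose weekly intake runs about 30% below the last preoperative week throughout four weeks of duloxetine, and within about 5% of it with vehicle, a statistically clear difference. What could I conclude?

A fall from the preoperative baseline could reflect anaesthesia, surgery, the burden of a pump or the solvent. However, both groups receive all of these, provided duloxetine is dissolved in the same vehicle. These effects would need to approach 30% and last four weeks to explain the result, whereas the vehicle rats put their combined effect at about 5% or less. They could fail to cancel if duloxetine prolonged recovery, but a surgical interaction should fade rather than hold steady for a month. The DMSO exposure is also tiny, at roughly 6 microlitres daily.

The other difference worth considering is that duloxetine can reduce appetite or general drinking. A 30% loss of overall fluid intake sustained for a month is unlikely at this modest dose, and the water bottles provide a direct check. Steady total fluid intake and body weight, with lower ethanol preference, would argue against general suppression. Drip correction and side alternation apply equally to both groups, and any residual spillage would tend to understate the percentage fall slightly.

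The supported conclusion is that continuous duloxetine at 1.5 mg/kg/day reduced established voluntary ethanol intake in these male rats by roughly 25 to 30% relative to vehicle, with no evident loss of effect over four weeks. Intake should be reported in g/kg alongside water intake, preference and body weight. Whether the effect is selective for ethanol over other rewards, or persists after treatment ends, would need separate testing.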